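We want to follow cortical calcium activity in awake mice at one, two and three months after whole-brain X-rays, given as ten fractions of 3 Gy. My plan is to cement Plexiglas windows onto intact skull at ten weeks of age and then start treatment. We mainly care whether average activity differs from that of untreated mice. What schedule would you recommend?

Calcium signals reach your camera through the window, so a poorer view can resemble a quieter cortex. X-rays can degrade Plexiglas windows already cemented in place, though the evidence is anecdotal and the cause unsettled. Shams can't correct for this, because their windows escape exposure.

Your question needs no pretreatment images, so reverse the order. Randomize age-matched mice to radiation or sham treatment, then implant both groups on the same schedule. Allow surgical recovery plus a week of acclimation, and compare the groups monthly, confirming that their windows remain equally clear.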